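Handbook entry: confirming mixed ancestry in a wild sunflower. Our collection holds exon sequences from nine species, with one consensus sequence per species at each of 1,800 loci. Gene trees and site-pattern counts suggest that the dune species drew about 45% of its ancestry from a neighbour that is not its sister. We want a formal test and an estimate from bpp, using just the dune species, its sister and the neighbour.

Dropping species can reverse verdicts on introgression of a few percent from single sequences. This contribution is nearly half, so use the triplet.

1. Fit both directions on a fixed tree, because the donor needs confirming.
2. Run two random halves of the loci, because this provides replication.
3. With a uniform prior on the introgression probability φ, calculate B ≈ 0.01/Posterior(φ<0.01). Values above 100 support gene flow.
4. Report φ and its interval. Strong events appear much less vulnerable, though evidence is limited, so confirm that φ comes out large.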